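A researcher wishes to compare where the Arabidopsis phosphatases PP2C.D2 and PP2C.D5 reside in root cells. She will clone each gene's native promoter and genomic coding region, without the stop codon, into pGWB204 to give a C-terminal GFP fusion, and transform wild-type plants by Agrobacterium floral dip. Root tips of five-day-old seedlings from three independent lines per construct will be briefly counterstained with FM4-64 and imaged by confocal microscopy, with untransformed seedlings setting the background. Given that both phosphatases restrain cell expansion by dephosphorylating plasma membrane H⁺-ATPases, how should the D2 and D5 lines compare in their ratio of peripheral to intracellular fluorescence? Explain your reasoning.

To dephosphorylate plasma membrane H⁺-ATPases, both phosphatases must reach the cytoplasmic face of that membrane. A soluble enzyme could do this transiently, but the simplest expectation for two close relatives sharing a membrane substrate is that both are concentrated there.

Could GFP misplace them? It would have to mask a targeting signal or prevent folding. GFP usually folds as a separate domain, a C-terminal fusion leaves the N-terminus free, and nothing here suggests that either protein needs a free C-terminus. Modestly reduced catalytic activity would not in itself alter location. The tag is therefore unlikely to change this comparison, while native promoters and three lines each limit overexpression and insertion effects.

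Brief FM4-64 staining marks the plasma membrane, and the cytoplasm-rich cells of the root tip allow it to be distinguished from the interior. After background subtraction, D2 and D5 should show similarly high peripheral to intracellular ratios, both well above one, with GFP outlining the cells and coinciding with FM4-64.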